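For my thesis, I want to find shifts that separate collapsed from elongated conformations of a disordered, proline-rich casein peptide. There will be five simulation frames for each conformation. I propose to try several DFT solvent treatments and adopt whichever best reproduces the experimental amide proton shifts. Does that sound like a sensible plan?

Choosing by amide proton agreement favors explicit waters, which erase most of the conformational separation in samples this small. Start instead with PPM, a quick empirical predictor that separates conformations better. Across all atom types, seek mean differences greater than 3.29 times the pooled standard deviation. Reserve continuum-only DFT (COSMO, dielectric 78.4) for uncovered nuclei. Since labs disagree about the loss, choose several residues now and calculate identical frames with and without waters within 4 Å. Preserve waters where useful separation lasts, and omit them if it drops consistently.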